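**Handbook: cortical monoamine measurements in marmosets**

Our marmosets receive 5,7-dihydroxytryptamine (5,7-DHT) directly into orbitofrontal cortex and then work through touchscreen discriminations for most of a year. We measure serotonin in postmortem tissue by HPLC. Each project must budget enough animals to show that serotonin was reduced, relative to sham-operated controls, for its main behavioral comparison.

1. Date every task from surgery and put the decisive one early. Local infusion largely spares raphe cell bodies, so serotonin can return.
2. Do not rely on final tissue for verification. In rats, an orbitofrontal loss of roughly 80% at three weeks can vanish by about three months, while medial prefrontal cortex recovers partly.
3. Pilot the timing. Marmosets can also recover, but the rat figures rest on limited evidence and may not transfer.
4. Collect a separate, identically infused cohort and its own shams as the decisive task begins, because that is when depletion matters. Add a later collection if it must persist.
5. Power on that cohort, using 16 × (SD/difference)² + 1 animals per group, plus attrition, for 80% power at two-sided alpha 0.05. Extra terminal animals cannot reveal a vanished deficit.
6. Compare raw serotonin, noradrenaline and dopamine concentrations with shams, including neighboring cortex, which can itself change and makes an unsafe control.
7. Retain animals with normal final serotonin, since they may have recovered. The separate cohort validates only the procedure.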